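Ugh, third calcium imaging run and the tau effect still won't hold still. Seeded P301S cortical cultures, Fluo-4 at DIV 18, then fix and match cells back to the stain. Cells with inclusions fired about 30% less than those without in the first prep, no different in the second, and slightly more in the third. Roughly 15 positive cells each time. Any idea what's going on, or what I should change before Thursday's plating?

Most likely you're seeing sampling noise around a small or absent effect. Firing varies so much between cells that 15 positives can easily produce a 30% swing, and three preps can't settle it either way.

Network bursting could also hide a difference, because by DIV 18 neurons tend to fire together whatever their tau status. Check your existing traces for synchrony, and if it's strong, compare burst participation, amplitude and events between bursts. Then compare each positive cell with negative neighbours in the same field, which removes differences between coverslips. Recheck the matching blind too, excluding glia and cells with persistently high calcium.

Those neighbours may be affected too, shrinking any difference. Seeded P301S transgenic neurons can carry diffuse or punctate AT8 staining that detergent extraction removes. This may not hold in every system, so stain spare seeded and unseeded coverslips fixed in 4% paraformaldehyde and permeabilised afterwards. If AT8 separates them, score these cells as a third class. Otherwise, classify by MC1 or extraction.

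For Thursday, keep the biology the same and plate enough for four to six seeded coverslips, aiming for 50 or more positive cells. Add unseeded P301S cultures to check whether negative neighbours fire normally, plus unseeded and seeded wild-type controls, and use gridded coverslips for easier matching. Fix the plating density, fibril batch, time since feeding, dye loading and recording temperature. Record for five minutes at 10 Hz or more, ending with high potassium to confirm that silent cells respond.

Choose one main readout now and plan on roughly six preps, refining that from your current variance and treating prep as the replicate. If synchrony still dominates, block synaptic transmission and measure responses to field stimulation. If the estimate tightens around zero and both groups match unseeded P301S neurons, accept that inclusions may not change firing much at this age.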